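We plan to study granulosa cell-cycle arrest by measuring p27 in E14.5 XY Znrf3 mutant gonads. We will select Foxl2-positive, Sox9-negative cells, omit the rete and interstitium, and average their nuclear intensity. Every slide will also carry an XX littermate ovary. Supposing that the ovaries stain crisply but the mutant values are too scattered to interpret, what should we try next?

Most people would blame the antibody, but crisp staining on the same slide would argue against that.

I would look at how cells enter your average. A selection rule that works in one setting can gather several populations in another, and their properties then get blended under one name. Selecting rat spleen cells by CD4, a T-cell marker trusted from mice, also takes in many B cells.

Your rule admits supporting-like cells, which become numerous and Foxl2-positive in this mutant and seem to extend beyond the rete. If their p27 differs, you could mistake a mixture for erratic granulosa arrest. More sections would not fix that.

Next, co-stain Pax8 and plot p27 separately for positive and negative cells. Judge positivity against negative-control background, since a bright-only cutoff misses the Foxl2-rich supporting-like cells. If mixing causes the scatter, each group should be more uniform. No known marker separates them fully, so keep the granulosa assignment provisional until single-cell RNA sequencing with stage- and strain-matched controls supports it.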